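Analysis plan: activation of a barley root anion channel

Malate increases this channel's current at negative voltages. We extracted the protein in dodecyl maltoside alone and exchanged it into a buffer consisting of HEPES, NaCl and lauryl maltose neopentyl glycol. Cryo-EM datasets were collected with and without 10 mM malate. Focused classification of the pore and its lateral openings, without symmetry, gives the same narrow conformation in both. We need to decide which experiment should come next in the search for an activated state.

A structure reflects everything in the sample, including any additive that competes with the ligand. For malate-responsive channels, the additive to check is cholesteryl hemisuccinate (CHS). Its sterol can sit in a lateral opening while its succinate occupies the malate site, making samples with and without ligand look alike. That would call for repurification before any work on voltage.

Our protein encountered no CHS during extraction or exchange, so this explanation does not apply. We have also already searched for asymmetric minority states. We will therefore proceed to the membrane and voltage, both of which were present in the recordings and absent from the grids.

1. We will reconstitute the channel into liposomes and confirm that it still responds to malate.
2. We will determine structures in a bilayer with and without malate, processing both equally thoroughly.
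3. If these remain narrow, we will attempt imaging in vesicles held at an activating potential.

For now, we will report that no malate-dependent change was detected in detergent at zero voltage.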